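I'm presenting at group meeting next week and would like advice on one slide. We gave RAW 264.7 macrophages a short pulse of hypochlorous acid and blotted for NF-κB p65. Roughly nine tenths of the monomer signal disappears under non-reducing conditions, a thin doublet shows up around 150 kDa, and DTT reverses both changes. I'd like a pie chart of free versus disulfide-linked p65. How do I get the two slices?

You need one more experiment, a diagonal gel. Much of the missing p65 could still be sitting at 65 kDa in a form your antibody sees only after reduction. DTT reversal looks the same either way. Evidence for this effect is narrow, but your thin doublet makes it worth testing.

Before lysis, block treated and control cells with 100 mM N-ethylmaleimide for five minutes. Add ladder to the samples and run duplicate non-reducing lanes slowly, blotting one set directly. Bathe strips of the other set in 500 mM DTT at 65 °C for 15 minutes, checking that recovery has plateaued. Mount each across a fresh gel with reducing buffer, run, and blot.

Along the 65 kDa row, measure the unsaturated diagonal spot, D, and the combined spots from heavier species, C. Your linked slice is roughly C/(C + D), although large complexes may be undercounted. Check that total p65 is unchanged, that the blocker spares antibody binding, and that peroxiredoxin 1 dimers leave the diagonal.

If time runs out, show the blot without assigning proportions.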